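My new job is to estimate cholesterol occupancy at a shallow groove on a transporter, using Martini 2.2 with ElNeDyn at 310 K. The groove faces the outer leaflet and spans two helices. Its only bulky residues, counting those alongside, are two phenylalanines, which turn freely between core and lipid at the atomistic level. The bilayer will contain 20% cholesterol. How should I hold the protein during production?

An elastic network fixes the frame of a binding surface and leaves its lining loose. Loose parts can settle in the wrong place, unseen by any check on the frame. In monoamine transporters, a tyrosine that belongs against the core can swing outward and change cholesterol binding while the backbone looks normal. That calls for a restraint throughout production.

But the fault requires a side chain that ought to stay in. My two rings move in the atomistic description as well, so an outward ring is a legitimate state of this groove. Pinning either would remove real behaviour.

I'll therefore use the ordinary network, with no side-chain restraints. I'll equilibrate the bilayer, run independent replicas until their occupancies agree, and report the mean and spread.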